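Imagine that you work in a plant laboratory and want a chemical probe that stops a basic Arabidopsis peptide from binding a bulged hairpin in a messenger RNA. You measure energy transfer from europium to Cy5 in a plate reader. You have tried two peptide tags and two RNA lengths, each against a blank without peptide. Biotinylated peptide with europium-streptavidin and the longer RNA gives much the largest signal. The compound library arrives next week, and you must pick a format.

A quick decision for the largest signal could have you reporting that the library contains no inhibitors when it does. Streptavidin detection can bring a basic peptide and RNA together in ways that hardly depend on the binding site, whichever partner carries the biotin. Extra RNA can add nonspecific signal too. A compound could block the true site and leave the well glowing. Clustering on streptavidin's four sites is a plausible but unproven explanation, and the evidence comes from Tat-TAR in one buffer, so test your own pair.

Begin by obtaining bulge-deleted RNA with and without dye, arginine-substituted peptide with and without tag, and both unlabeled wild-type partners.

Now comes the step that matters most. In each format, measure emission at 665 nm over emission at 615 nm. Swapping in either labeled mutant should pull that ratio toward the blank, though mutant RNA may keep a little signal. Unlabeled wild type should compete, with a tenfold excess removing something like half or more, and unlabeled mutants should not. Discard any format that fails, however bright. Your best fallback is N-terminal FLAG peptide, europium anti-FLAG and a short 5′-Cy5 hairpin. Several times background can be plenty.

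Only then should you optimize. Cross-titrate the partners around 50 nM each, and titrate antibody separately around 2.5 nM, because too much lowers the signal. Give compounds 30 minutes with the partners, add antibody, and wait another 30 minutes before reading.

Next, calculate Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| from uninhibited and competitor-treated wells, and aim above 0.5. Blanks cannot tell you whether anything can be displaced.

After screening, check hits by gel shift and in plant cells, using a dependent reporter, an independent reporter and viability. Few will survive. If one is far more potent in cells than in the binding assay, suspect another target.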